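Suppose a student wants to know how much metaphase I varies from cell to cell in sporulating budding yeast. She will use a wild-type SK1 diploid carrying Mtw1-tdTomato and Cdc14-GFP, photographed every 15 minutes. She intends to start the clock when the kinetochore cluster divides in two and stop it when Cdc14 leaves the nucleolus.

Question 1. In which cells would these two landmarks give a misleading duration?

Answer. They mislead in SK1 mad1Δ and mad2Δ cells during meiosis I. Those mutants frequently release Cdc14 before the cluster divides, so the clock would stop before it started. They are also slow between prophase exit and splitting, an interval that then needs separate timing.

Question 2. Does that problem affect her experiment?

Answer. It does not. Her strain is wild type, with both Mad1 and Mad2 present, and in that strain splitting comes first and release follows. Cdc14 release is therefore a reasonable marker of anaphase I, and she has no need for an additional Rec8-GFP strain.

Question 3. How should she get her result?

Answer. She should subtract splitting time from release time in each cell. If splitting were first seen at 360 minutes and release at 390, the duration would be 30 minutes, measured in 15-minute steps. She should score every cell this way, as planned, and report the distribution with its median and spread.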